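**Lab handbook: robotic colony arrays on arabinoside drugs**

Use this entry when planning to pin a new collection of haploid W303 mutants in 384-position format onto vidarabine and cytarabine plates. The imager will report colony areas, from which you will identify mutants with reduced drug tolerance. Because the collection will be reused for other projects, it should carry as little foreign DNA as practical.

1. **Integrate human adenosine kinase and deoxycytidine kinase at LEU2 in the founder strain.** They supply the drug activation that yeast lacks. Omit the hENT1 found in DNA-labelling cassettes, because native transport is enough for sensitisation.

2. **Use defined agar without thiamine, supplemented for every auxotrophy.** The two kinases are known to sensitise W303 on thiamine-free medium.

3. **Pin a calibration array first.** Include the founder, its Pol δ proofreading mutant and transgene-free cells on DMSO and approximately 10–400 μM of each drug. Image for five days. Doses taken from transporter-bearing strains are not established for these.

4. **Find a dose of each drug that shrinks mutant colonies but spares the founder.** This shows that the array can detect a replication defect. If there is none, confirm kinase expression before trying hENT1 and recalibrating.

5. **Pin the collection at that dose and a higher one.** The second helps reveal weak phenotypes. Divide each area by its DMSO counterpart to allow for slow growers.

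6. **Blot candidates for both kinases.** Expression differences can create false hits. Remake strains whose levels differ from the founder's, and take the matching ones forward.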